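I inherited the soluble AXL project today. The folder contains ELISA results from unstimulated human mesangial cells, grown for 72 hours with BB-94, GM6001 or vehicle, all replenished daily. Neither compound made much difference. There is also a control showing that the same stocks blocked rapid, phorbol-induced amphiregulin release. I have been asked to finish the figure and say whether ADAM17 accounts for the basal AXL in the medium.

Ordinarily I would read resistance to two broad inhibitors as excluding ADAM17, but that risks a false negative. Basal shedding over days can need ADAM17 and still continue through daily dosing. The amphiregulin control doesn't rescue the argument, since it tests a brief, stimulated cleavage of something else. This mismatch is unexplained and narrowly documented, so I have to test it for AXL myself.

The figure therefore needs stable knockdown. I'll use two lentiviral shRNAs with untransduced, empty-vector and non-targeting controls, and blot before and after a 72-hour collection. My effect size will be 1 − (knockdown ÷ non-targeting), using soluble AXL per cell from at least three biological replicates and two isolates.

For support, I'll compare TIMP-1, TIMP-2 and TIMP-3 adenoviruses with empty virus, titrating against caspase-3 activity. ADAM17 predicts that only TIMP-3 will inhibit.

If both hairpins reduce release, I'll write "ADAM17-dependent", leaving direct cleavage open. I'll dismiss a major role only with strong depletion and an interval excluding meaningful reduction. Conflicting hairpins would mean more work.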